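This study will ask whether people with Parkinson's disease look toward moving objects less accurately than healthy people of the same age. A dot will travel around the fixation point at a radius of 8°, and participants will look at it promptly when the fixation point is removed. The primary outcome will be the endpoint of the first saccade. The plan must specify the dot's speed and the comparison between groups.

Even healthy people's saccades fall short of revolving targets at speeds that attention can follow, so the tracking limit will not determine our speed. Undershoot appears to follow linear speed, and we will pilot a ceiling near 20°/s (0.4 revolutions per second here) in both groups, since it may not transfer to patients. We will intermix stationary trials, retain short saccades and lower the speed if gain (amplitude divided by radius) is unacceptable. Groups will be compared on gain relative to each person's stationary baseline. Because the ceiling protects only amplitude, direction will be a separate outcome.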